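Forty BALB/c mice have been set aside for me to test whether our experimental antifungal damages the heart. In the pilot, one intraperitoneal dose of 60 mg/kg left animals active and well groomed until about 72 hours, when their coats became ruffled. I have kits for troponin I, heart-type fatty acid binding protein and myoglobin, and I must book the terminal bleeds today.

Booking two hours and 72 hours is tempting, but the markers could climb and fall entirely between them, leaving damaged hearts with normal blood results. Routine histology might miss that damage too. I will book 24 and 48 hours, while the mice still look healthy, and 6–8 hours if numbers stretch, each with identically bled vehicle controls. Troponin gets the most weight. Whether it drops after 36 hours or remains high at 48 varies between labs, so I need both bookings and should check our own time course before trusting a negative.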